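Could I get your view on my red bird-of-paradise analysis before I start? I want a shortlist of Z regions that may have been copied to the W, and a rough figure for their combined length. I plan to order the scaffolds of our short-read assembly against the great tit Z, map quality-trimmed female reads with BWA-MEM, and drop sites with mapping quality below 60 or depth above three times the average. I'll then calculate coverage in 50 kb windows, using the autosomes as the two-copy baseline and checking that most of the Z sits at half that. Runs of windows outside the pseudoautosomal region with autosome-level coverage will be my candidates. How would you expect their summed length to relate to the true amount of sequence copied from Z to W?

I see this method relying on a female's Z being single-copy, with the old W too diverged to map onto it. Songbirds generally satisfy that, and your half-coverage check tests it. A recent W copy should restore autosomal depth.

Could collapsed Z duplicates mimic this? They could, but they would need to be nearly identical across successive 50 kb windows. Such blocks occupy little of a typical bird chromosome, so I would expect occasional false candidates at most. Male reads would distinguish them, giving twice autosomal depth for a Z duplication and normal depth for a W copy.

I also wonder about losing W reads. Mapping quality mainly measures uniqueness, so copies a few percent diverged can still pass. If the assembly is female, however, separately assembled W scaffolds could divert reads or make them ambiguous, so I would inspect long filtered gaps. Old, short or subsequently deleted copies will be missed.

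I would go ahead, expecting a useful shortlist whose summed length roughly matches the large, recent copies still retained on the W, with about a window's uncertainty at each boundary. Report it that way, since the total ever copied is probably greater.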